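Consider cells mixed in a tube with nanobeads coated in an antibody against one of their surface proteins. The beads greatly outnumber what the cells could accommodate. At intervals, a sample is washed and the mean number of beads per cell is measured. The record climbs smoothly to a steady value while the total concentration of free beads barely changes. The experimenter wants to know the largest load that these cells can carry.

Let C be capacity, D the beads offered per cell, and b the number bound. Suppose that only a fraction f binds readily, and that attachment is effectively irreversible. Binding needs both a usable bead and a vacancy, so with rate constant κ,

db/dt = κ(fD − b)(C − b).

Loading stops at the smaller of fD and C. When fD is well below C, the curve is nearly exponential, yet its asymptote measures supply. If f were 0.05, binding would cease with 95% of the beads free. Neither a good fit nor leftover beads can therefore establish capacity.

Extra time cannot restore the supply, but each replacement of the suspension provides another fD. After n completed rounds,

bₙ = min(nfD, C).

The procedure follows. Incubate for 30 minutes at 4°C, pellet, discard the supernatant, and add fresh beads. Measure washed samples after one to five rounds, subtract binding to identically treated antigen-negative cells, and take C where successive rounds agree. It may be double or triple the first plateau.

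The reactive minority is a plausible assumption that has not been measured directly. Test it on fresh cells, which should take up less from used supernatant than from unused beads at equal concentration.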